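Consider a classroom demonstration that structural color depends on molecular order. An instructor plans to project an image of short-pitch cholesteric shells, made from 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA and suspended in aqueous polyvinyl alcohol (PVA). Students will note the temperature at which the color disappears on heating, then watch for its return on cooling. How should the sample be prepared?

The survival of such shells on cooling depends on how fully the PVA is hydrolyzed. At 5 wt%, the common 87–89% grade lets them burst within seconds of leaving the isotropic phase, whereas grades of 98% or more keep them whole. The protected shells show few or no focal conic domains and regain their color with an irregular texture. The instructor should therefore dissolve 98% hydrolyzed PVA (13–23 kg/mol) hot, at 5 wt%, for both aqueous phases, form the shells while cholesteric, anneal them about 12 hours at that temperature, and cool at 3 °C/min in class.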